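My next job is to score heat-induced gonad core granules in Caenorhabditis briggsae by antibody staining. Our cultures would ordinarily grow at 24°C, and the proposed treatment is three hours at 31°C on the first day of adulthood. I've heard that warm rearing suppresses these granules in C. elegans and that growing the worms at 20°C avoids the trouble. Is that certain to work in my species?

No, although it is the sensible place to begin. In C. elegans, the effect is clear: this shock gives large core granules in some nine out of ten animals raised at 20°C, while rearing at 24°C leaves hardly any with them. Somatic hsp-16.2 induction survives, and oocyte granules can too. I should anticipate a similar dependence in a close relative, but C. briggsae may have different temperature thresholds.

I can find out with a small pilot. I'll hatch siblings at 20°C and 24°C and match them by developmental stage, since they will grow at different rates. About 30 adults from each will get the shock, with unheated animals kept for comparison. I'll dissect and fix immediately, then score the cores blind as having large, small or no granules, keeping oocyte scores apart. Heated C. elegans raised at 20°C and stained for CGH-1 will serve as my positive control.

Should both C. briggsae groups mostly form large granules, either temperature will do. Should neither, I'll examine antibody recognition and shock strength. Meanwhile, my experimental cultures go at 20°C from hatching.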